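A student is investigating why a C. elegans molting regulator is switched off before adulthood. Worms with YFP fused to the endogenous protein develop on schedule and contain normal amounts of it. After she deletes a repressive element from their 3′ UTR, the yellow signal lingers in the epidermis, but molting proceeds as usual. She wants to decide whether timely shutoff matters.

**Why is normal molting inconclusive?**

YFP might weaken the protein enough that an excess stays harmless. Her checks established only normal abundance and sufficient activity for ordinary development.

**What should she do next?**

She should make the identical deletion in untagged worms, keep both parents as controls, measure expression in the tagged pair, and judge molting from the untagged pair.

**What would show that YFP hid a defect?**

Masking cannot be assumed, so she should grade all four strains together. Similar mRNA changes with worse molting in the untagged mutant would point to it.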